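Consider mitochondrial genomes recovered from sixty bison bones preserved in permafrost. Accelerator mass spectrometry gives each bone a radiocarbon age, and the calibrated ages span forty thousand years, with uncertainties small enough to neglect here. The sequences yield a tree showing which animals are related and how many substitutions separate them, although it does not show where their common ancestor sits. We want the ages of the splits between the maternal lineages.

Suppose substitutions accumulate independently at a constant rate μ per genome. A branch of duration dᵢ then carries lᵢ ~ Poisson(μdᵢ) changes.

Summing along a path, a bone's expected distance from the root is μ(t_tip − t_root). This suggests choosing whichever root gives the best regression of distance on time, as TreeTime and rtt do.

However, two paths sharing a duration s have covariance μs. Ordinary regression assumes zero, so a chance excess on one deep branch is counted afresh in every descendant. A wrong root can therefore win with an excellent R², and subsequent dating must distort durations to accommodate it.

The independent observations are the branches, which gives

log L = Σᵢ [lᵢ log(μdᵢ) − μdᵢ − log(lᵢ!)].

The root determines which end of each branch is older, so it must be fitted together with μ and the node dates. BactDating adds priors and does this through `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, with lengths in substitutions and dates increasing towards the present. Root search in treedater or LSD serves the same purpose.

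Expect diagnostic failures to drop from very roughly three in ten to a few percent. That size is unverified for ancient DNA, so simulate counts on your fitted tree and compare them with those observed.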